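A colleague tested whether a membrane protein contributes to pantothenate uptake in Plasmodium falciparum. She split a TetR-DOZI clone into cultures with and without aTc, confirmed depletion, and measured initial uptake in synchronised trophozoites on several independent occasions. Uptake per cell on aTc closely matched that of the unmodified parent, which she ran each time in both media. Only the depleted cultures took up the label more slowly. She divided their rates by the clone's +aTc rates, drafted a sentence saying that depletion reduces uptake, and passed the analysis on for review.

A hasty ratio would understate the protein's contribution if the clone were already defective on aTc. That can happen when translation is only partly restored, a tag interferes, or drug selection alters transport. The shared defect cancels from the ratio, and the culture may still grow well. In this case, however, the clone on aTc takes up pantothenate as fast per cell as the unmodified parent. Her reference is normal, and her calculation is the right one.

She can finish the analysis in the usual way.

1. Fit the early, linear part of each time course after subtracting background, and divide the slope by the number of cells. Later points can approach a plateau and conceal differences in rate.

2. For each independent experiment, calculate W = rate without aTc/rate with aTc, using the two halves of the same split culture. Pairing them limits the influence of day-to-day variation.

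3. Average the logarithms of these ratios, calculate a confidence interval, and convert back. Count independent cultures as the replicates, since repeated samples from one flask do not capture biological variation.

4. Report W as the fraction of uptake remaining and 1 − W as the fraction lost. Show the absolute rates, including the parental values she already has, so readers can see the baseline.

5. Present the depletion evidence beside the rates, and describe the result as the effect of this degree of knockdown. The remaining uptake could come from residual protein or from another route, so W does not predict what a complete deletion would leave.

There is no baseline defect to investigate, and this conclusion does not call for a tag-only line or an aTc titration. Her sentence can stand once she adds the effect size and its interval.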